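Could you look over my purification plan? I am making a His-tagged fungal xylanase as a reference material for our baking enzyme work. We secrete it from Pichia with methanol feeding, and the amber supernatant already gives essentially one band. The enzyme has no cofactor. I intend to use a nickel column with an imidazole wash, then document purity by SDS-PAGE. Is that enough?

Add an absorbance spectrum. Proteins made this way can hold a yellow pigment that gels miss and that neither imidazole nor high salt dislodges. The detergent lauryldimethylamine N-oxide (LDAO) strips it from nanobodies, whereas Triton X-100 is ineffective. Its use on enzymes is unproven, so start small.

Dialyze some supernatant against PBS and divide it between two Ni-NTA columns. Working in 20 mM Tris, 150 mM NaCl, pH 8.0, wash both with 20 column volumes containing 20 mM imidazole. Give one column a further 20 volumes containing 1% LDAO, followed by 30 of plain buffer. Elute both with 300 mM imidazole.

Scan the eluates at equal protein concentrations against elution buffer. A broad peak around 400 nm indicates pigment, and you want nothing detectable between 350 and 500 nm. If the untreated enzyme already passes, skip LDAO. Otherwise, adopt it provided the color clears, xylanase activity holds and a gel of the wash shows little loss. If the enzyme cannot tolerate it, try hydrophobic interaction chromatography.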